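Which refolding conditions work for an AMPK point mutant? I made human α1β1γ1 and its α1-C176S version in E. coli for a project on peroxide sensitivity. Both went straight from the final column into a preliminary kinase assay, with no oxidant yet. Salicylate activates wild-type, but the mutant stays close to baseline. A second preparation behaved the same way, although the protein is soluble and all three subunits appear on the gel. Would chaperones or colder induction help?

Your protein may be folded perfectly well. Salicylate works best when β1-Ser108 is phosphorylated, because this steadies its binding pocket. In bacteria, wild-type modifies a little over half of those sites by itself, despite lacking pThr172. C176S does not do so detectably. Your samples probably differ by a phosphate as well as a side chain, and refolding will not supply it.

Start by checking that your mutation sits two residues beyond conventional Thr172. Then run equally loaded blots for total α1, total β1, pThr172 and pSer108, including CaMKK2-treated wild-type to show that the antibodies work. The untreated pair should have equal totals and no pThr172, with pSer108 confined to wild-type.

For a fair test of function, combine A-769662 with AMP. Unphosphorylated C176S should show synergistic activation. Following CaMKK2 treatment, it should also respond to either compound separately.

Most importantly, equalise phosphorylation before adding peroxide, or you could mistake a difference acquired during expression for a redox effect in your assay. You can dephosphorylate both proteins. Alternatively, give both CaMKK2 and MgATP, and follow Thr172 and Ser108 until each levels off. Mass spectrometry is the best confirmation, as a mutation so close to Thr172 could change antibody recognition.

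To test the explanation directly, incubate the mutant with ULK1 and MgATP for an initial 30 minutes. Check that it gains pSer108 but not pThr172, then assay with 10 mM salicylate. Activation should exceed that of a mock incubation lacking ULK1. An S108A version will help exclude ULK1's other sites as the cause.

This behaviour is not widely replicated, so trust your own occupancy measurements and do not extend it to other isoforms. Oxidation of Cys176 during expression might drive the wild-type autophosphorylation, but that idea is untested.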